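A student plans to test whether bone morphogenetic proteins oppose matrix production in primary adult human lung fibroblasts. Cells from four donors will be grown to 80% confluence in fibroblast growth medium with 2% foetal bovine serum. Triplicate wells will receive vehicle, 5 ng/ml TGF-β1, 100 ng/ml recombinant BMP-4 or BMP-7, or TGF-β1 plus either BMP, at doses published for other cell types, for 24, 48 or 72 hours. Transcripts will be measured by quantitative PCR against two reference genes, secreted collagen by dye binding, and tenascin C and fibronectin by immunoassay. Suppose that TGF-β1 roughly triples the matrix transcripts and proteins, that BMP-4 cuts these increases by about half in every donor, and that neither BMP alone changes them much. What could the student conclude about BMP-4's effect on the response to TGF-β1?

The size of the effect sets what any artefact must explain. If vehicle is 1 and TGF-β1 gives 3, halving the increase gives about 2, which is a fall of one third in total output.

Doses borrowed from other cell types could be toxic, and losing roughly a third of the cells would account for the secreted protein result. It would not account for the transcripts, which are normalised to two reference genes and so reflect expression in the cells that remain. Comparable toxicity from BMP-4 alone should also lower basal protein output by about a third, which is not seen. What remains is killing confined to the combination and selective for the most active matrix producers, in all four donors. That is unlikely at 100 ng/ml, roughly 3 to 4 nM, an ordinary signalling concentration, in nearly confluent fibroblasts supported by serum.

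A second possibility is that something is exhausted or saturated. BMP-4 is in roughly fifteen- to twentyfold molar excess over TGF-β1, which is about 0.2 nM, but the two use largely different receptors, so simple displacement is improbable. Competition for shared Smad4 would be a mechanism of real antagonism. Ligand decay over 72 hours would tend to weaken the BMP effect, and saturation of the protein assays would compress the difference. Serum background in the collagen dye assay could distort its fold change, but could not produce matching falls in immunoassays and transcripts.

The student can conclude that BMP-4 at 100 ng/ml partially opposes TGF-β1-induced matrix gene expression and protein production in these adult lung fibroblasts, reducing the induction by about half while leaving basal production largely unchanged. Cell loss is not a credible explanation for the whole pattern. A cell count would refine the protein effect per cell, while potency and the signalling mechanism would need separate experiments.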